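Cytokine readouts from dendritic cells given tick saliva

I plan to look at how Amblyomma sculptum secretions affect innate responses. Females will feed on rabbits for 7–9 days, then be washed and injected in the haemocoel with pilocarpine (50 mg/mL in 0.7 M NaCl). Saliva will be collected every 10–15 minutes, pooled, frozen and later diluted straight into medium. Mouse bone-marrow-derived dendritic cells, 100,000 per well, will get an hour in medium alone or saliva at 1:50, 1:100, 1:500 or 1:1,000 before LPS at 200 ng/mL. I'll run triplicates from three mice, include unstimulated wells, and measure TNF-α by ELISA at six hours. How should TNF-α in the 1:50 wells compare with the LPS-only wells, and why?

LPS at 200 ng/mL should drive strong TNF-α secretion by six hours. Saliva from ticks that have fed for days contains mediators that oppose this, notably prostaglandin E2. Acting through EP2 and EP4 receptors, it raises cyclic AMP and restrains TNF-α production. Roughly tens to hundreds of nanograms per millilitre in saliva would give low nanomolar to tens of nanomolar concentrations at 1:50, an active range, and the hour of pretreatment favours inhibition.

Pilocarpine carryover deserves consideration because the injected solution is about 0.2 M and some does enter saliva. Rough millimolar carryover would leave tens to hundreds of micromolar in the wells, enough to engage muscarinic receptors. To explain a large fall, however, it would have to be a strong suppressor of these cells. Muscarinic effects on dendritic cells are generally modest and variable in direction, and the familiar cholinergic suppression of TNF-α is mainly nicotinic. Pilocarpine is therefore unlikely to dominate, although a matched pilocarpine control would establish its share.

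The injected salt matters less. Even if saliva were as salty as the injection, a fiftyfold dilution would raise the medium's NaCl by only about 11 mM, too little to account for marked suppression.

TNF-α in the 1:50 wells should be clearly lower than with LPS alone, while probably remaining above unstimulated levels. Inhibition should be strongest at 1:50 and fade towards 1:1,000. The likeliest cause is the tick's own immunomodulators, particularly prostaglandin E2, with possible help from salivary proteins.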